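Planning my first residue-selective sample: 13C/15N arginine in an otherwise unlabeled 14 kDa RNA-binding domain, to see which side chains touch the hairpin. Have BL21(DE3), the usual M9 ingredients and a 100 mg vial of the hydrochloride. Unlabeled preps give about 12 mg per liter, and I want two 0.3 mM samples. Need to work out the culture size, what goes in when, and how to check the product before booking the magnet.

Grow at most one liter and use the whole vial, which gives just over 80 mg/L of free arginine. Two 500 µL samples at 0.3 mM need 4.2 mg, so you have room for losses even if the yield halves in M9. If you already get 12 mg/L in M9, 500 mL would just do and gives more margin on incorporation.

- Make M9 with unlabeled glucose (4 g/L), ammonium chloride (1 g/L), the usual supplements and antibiotic. Inoculate from an M9 starter, since LB brings unlabeled arginine.
- At an OD600 of about 0.6, add the arginine, dissolved in water and filter sterilized. It represses its own synthesis, so you don't need an auxotroph, but incorporation can fall steeply below roughly 80 mg/L. That threshold may not hold everywhere, so try 50 mL with 5 mg of the vial first, and shrink the main culture if labeling is low. If you have them, add the other amino acids unlabeled at about 100 mg/L each to limit scrambling.
- Induce 30 minutes later with your usual IPTG, and harvest after three to four hours, because long inductions can exhaust the label.

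For the trial, and again before booking, compare the intact mass with unlabeled protein. Fully labeled arginine adds 10 Da per residue, and 80% incorporation is ample. Check that A260/A280 is near 0.6 to exclude bound bacterial RNA, and incubate a little protein with the hairpin overnight, then run a gel to detect RNase.

Use pH 6.0 to 6.5 to slow Hε exchange, and center the side-chain HSQC near 85 ppm in nitrogen. Expect up to one Hε peak per arginine.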